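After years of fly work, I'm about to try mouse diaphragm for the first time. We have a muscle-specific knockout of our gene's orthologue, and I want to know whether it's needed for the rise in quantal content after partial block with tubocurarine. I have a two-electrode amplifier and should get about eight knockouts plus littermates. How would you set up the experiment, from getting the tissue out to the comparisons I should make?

I'd voltage clamp endplates before and after tubocurarine in each muscle, blind to genotype. Clamping avoids the nonlinear summation that can make curare appear to raise quantal content. Practise on a few wild types first.

1. Remove the diaphragm with its rib margin and a long stretch of phrenic nerve, tying a thread to the nerve as a handle. Pin one half on Sylgard and keep the other oxygenated as a spare.

2. Perfuse at a steady room temperature with Ringer containing (in mM) 125 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 24 NaHCO3, 1 NaH2PO4 and 11 glucose, bubbled with 95% O2/5% CO2.

3. Stop contraction with 1 to 2 µM µ-conotoxin GIIIB for about 30 minutes, reapplying if twitching returns. Cut fibres held near -45 mV are cheaper and easier to clamp, but give smaller minis.

4. Impale beside the fine nerve branches with 5 to 10 MΩ electrodes filled with 3 M KCl, and hold near -70 mV. Unlike fly muscle, these fibres aren't isopotential, so get both tips close to the endplate, where minis rise in under a millisecond.

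5. Record a minute or two of minis and 20 evoked currents at 0.5 Hz, stimulating supramaximally through a suction electrode. Aim for eight to ten fibres.

6. Add about 0.1 µM tubocurarine, titrated beforehand to roughly halve the minis while keeping them clear of noise. Wait 20 to 30 minutes and sample again. Holding single endplates through wash-in is harder, but better for time course.

Calculate quantal content as evoked divided by mini amplitude, and test the genotype by drug interaction with mouse as the replicate. Eight per group should reveal complete loss but may miss a partial one. Use floxed, Cre-negative littermates, with vehicle on some spare halves to check drift.

Also compare baseline quantal content and paired-pulse ratio, since already elevated release could mask compensation. Save tissue for bungarotoxin staining and confirming the knockout.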